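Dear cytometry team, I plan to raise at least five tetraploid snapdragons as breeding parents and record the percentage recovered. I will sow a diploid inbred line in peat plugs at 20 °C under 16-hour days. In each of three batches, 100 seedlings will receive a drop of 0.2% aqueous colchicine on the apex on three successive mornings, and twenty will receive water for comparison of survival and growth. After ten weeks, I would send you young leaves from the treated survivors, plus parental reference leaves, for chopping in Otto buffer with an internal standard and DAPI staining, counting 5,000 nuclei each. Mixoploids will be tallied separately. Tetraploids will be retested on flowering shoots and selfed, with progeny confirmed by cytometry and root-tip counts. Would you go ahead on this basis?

Colchicine does more than double chromosomes, so I would start with the damage it could cause. It disrupts microtubules in expanding cells as well as dividing ones, and some seedlings will probably swell, stall or die. Still, 0.2% is a conventional apical dose, and a drop largely spares the roots. Peat might bind runoff, but delivery does not depend on the substrate. Water can bead on the apex, although three applications give repeated chances of uptake. Five plants from 300 requires a recovery just under 2%, which seems attainable.

Next I wonder whether sample preparation could create a false tetraploid. Chopping releases phenolics that can interfere with staining, but the acidic Otto buffer helps preserve nuclei, and the internal standard shares the same extract. DAPI prefers AT-rich DNA, which matters for absolute genome size but cancels when comparing an inbred line with its doubled derivative. Young diploid leaves contain G2 nuclei that overlap the tetraploid peak, as can doublets. However, those samples retain a diploid peak, and the parental leaves show the normal proportions.

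The more serious possibility is that colchicine doubles only some layers or sectors of the meristem. A leaf could then misrepresent the tissue that makes gametes, or diploid cells could later overtake the shoot. You already separate mixoploids, retest flowering shoots and confirm the progeny, which directly tests whether doubling is inherited. Root-tip counts also catch aneuploids that cytometry might miss.

Could selfing fail? Wild snapdragon relatives are often self-incompatible, but an established inbred line should self readily. New tetraploids may set less seed, although snapdragon capsules normally hold enough that partial fertility should suffice. Your water controls capture the effects of wetting and handling, and the known starting numbers let you express recovery per seedling treated.

I would go ahead as planned. I am confident that the risk of accepting a false tetraploid is low, and reasonably sure that you will obtain five parents, with the line's sensitivity to colchicine being the main uncertainty.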